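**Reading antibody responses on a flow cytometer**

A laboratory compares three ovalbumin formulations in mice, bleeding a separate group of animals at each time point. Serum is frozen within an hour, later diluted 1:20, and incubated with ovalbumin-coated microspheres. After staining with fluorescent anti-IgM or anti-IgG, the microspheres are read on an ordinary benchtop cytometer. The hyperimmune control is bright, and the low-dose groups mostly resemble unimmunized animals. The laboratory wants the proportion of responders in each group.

Before counting responders, find out whether complement is hiding some of them. It survives prompt freezing and probably deposits on bead-bound antibody, blocking the fluorescent reagent whichever instrument reads the beads. Signals can be two to ten times too low. A hyperimmune control stays bright despite this loss, while a weak responder drops below the cutoff. Further dilution may uncover plentiful IgG, but scarce IgM can stay undetectable until the serum is heated.

Begin by dividing early, peak, late and negative sera into two portions. **Hold one portion, undiluted, at 56°C for 30 minutes.** Do this only once, since extra heating may damage mouse IgM. Assay both portions together at 1:20, 1:40, 1:80 and 1:160, staining each isotype separately.

Next, calculate heated median fluorescence divided by unheated median fluorescence. Interference is likely when this ratio clearly exceeds that of the negatives, or when unheated serum brightens on dilution.

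For every combination of isotype, treatment and dilution, define the cutoff as the mean plus three standard deviations of about 25 negative sera. Heating can lift the cutoff by up to about half, so an unheated threshold risks false responders. Adopt the dilution that best distinguishes weak positives, starting with heated serum at 1:20, and process all groups alike.

Heated signals should decline steadily with dilution, and uncoated microspheres should remain near background. To test the cause, add about 4 units of guinea pig complement per 240 µL of diluted, heated sample. The signal should fall, and reheating should restore IgG, though IgM may not return.

Describe remaining negatives as not detected under these conditions. The supporting evidence is narrow, laboratories report mixed results, and heat may also change epitope accessibility. Repeat the paired comparison for each antigen or species, and omit heating if it damages the antibody or fails to improve separation.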